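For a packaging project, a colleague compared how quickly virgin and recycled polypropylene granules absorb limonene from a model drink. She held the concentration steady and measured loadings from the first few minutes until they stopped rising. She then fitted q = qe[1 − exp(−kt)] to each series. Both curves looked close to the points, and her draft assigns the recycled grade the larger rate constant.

The ranking needs another look. Plastics often absorb rapidly while internal diffusion layers are forming, and her equation can accommodate that only by raising k. The overestimate can approach tenfold and differ between grades, so close fits may still put them in the wrong order. She should refit both with q = qe − (qe − q0)exp(−kt), estimating q0 freely as the rapid early contribution. The (0,0) entry must be excluded, even for initially limonene-free granules. The new constants are usually good to about twofold, so smaller differences deserve caution.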